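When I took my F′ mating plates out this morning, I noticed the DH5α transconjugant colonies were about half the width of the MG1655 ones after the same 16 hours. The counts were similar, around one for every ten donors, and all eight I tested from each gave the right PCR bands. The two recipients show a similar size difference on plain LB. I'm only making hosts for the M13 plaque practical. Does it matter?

No, it doesn't matter. DH5α normally grows more slowly than MG1655, partly because of its recA1 mutation, and you see the same difference on plain LB. One transconjugant per ten donors is a healthy F′ mating, and your PCRs agree.

To get the hosts ready:

1. Restreak a colony or two of each on your selective medium and freeze stocks in 15 to 20% glycerol.
2. Grow the overnight cultures with selection for the F′, since it can be lost.
3. On the day, dilute 1:100 and grow at 37 °C to an OD600 of about 0.5, allowing DH5α an extra hour or so. Keep the cells warm, because F pili are poorly produced below about 30 °C.
4. Do a trial run, mixing 200 µl of cells with diluted M13 and 3 ml of 0.6 to 0.7% top agar at about 47 °C. Pour onto warm plates and incubate overnight at 37 °C, including a plate without phage.

Expect turbid plaques, as M13 slows growth without lysing the cells, and use whichever host shows them more clearly. If the practical uses blue/white screening with an M13mp phage, choose DH5α, provided your F′ doesn't carry an intact lacZ. MG1655 is Lac positive and would turn the whole lawn blue.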